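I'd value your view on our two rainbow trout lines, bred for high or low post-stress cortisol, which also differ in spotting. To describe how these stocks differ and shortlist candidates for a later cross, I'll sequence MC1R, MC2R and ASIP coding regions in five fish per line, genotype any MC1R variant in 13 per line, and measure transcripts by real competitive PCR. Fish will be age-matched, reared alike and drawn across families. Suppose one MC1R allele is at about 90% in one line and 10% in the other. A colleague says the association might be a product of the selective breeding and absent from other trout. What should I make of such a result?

Let's imagine our shortlist proves wrong despite clean genotyping controls, and trace back why. Trout retain many duplicated genes, so our primers might amplify two MC1R copies and make a difference between copies look like an allele. But that would usually make nearly every fish appear heterozygous. Frequencies of 90% and 10% require mostly opposite homozygotes, so this is unlikely here.

Next we have your colleague's point. Founder effects, drift or hitchhiking during selection could easily separate the lines this far without MC1R affecting cortisol or spotting, and the association could well be absent elsewhere. That would matter if we were claiming causation or a marker for trout generally. However, we are describing these two stocks, and a difference produced by their breeding is still a real difference between them. With roughly 23 of 26 gene copies against 3 of 26, drawn across families, sampling is unlikely to have created it.

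So we should report a strong MC1R allele frequency difference between these lines and put it on the shortlist, with pigmentation as its more natural connection. The planned cross, taken to an F2 or backcross, can then show whether the region segregates with spotting, cortisol response, both or neither.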